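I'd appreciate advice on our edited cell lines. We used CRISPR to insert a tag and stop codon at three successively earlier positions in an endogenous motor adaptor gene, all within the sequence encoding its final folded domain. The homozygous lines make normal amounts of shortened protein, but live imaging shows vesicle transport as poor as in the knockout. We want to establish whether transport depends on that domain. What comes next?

Move the tag and stop codon upstream of the entire domain, trying two or three sites in the preceding linker. Your existing alleles all produce an unfinished fold, which could disable an otherwise competent adaptor without changing its level. Their agreement cannot prove dependence, and an earlier stop may revive transport.

Verify protein abundance, then track vesicles in independent clones alongside knockout and tagged full-length cells. Movement consistently above knockout means that some transport proceeds without the domain. Continued failure favors dependence, especially if the shortened adaptor still binds its motor.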